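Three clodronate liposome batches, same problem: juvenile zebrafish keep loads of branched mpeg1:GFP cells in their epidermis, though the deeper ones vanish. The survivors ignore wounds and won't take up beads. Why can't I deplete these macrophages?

They are most likely metaphocytes, which express mpeg1 but aren't macrophages. In the skin, these branched, ectoderm-derived cells resemble Langerhans cells, but they ignore wounds and are poorly phagocytic, instead sampling soluble antigen from the water. Clodronate liposomes have to be engulfed to kill, so another batch won't help. Losing the deeper cells shows that yours work.

Some survivors could also be true Langerhans cells, since injected liposomes may reach the epidermis poorly. Those should respond to a nearby scratch, though, so I'd expect them to be a minority.

To tell them apart, I'd do the following:

- Check a second macrophage marker in treated and control skin, using an mfap4 reporter or HCR for mfap4. Metaphocytes should be GFP-positive and mfap4-negative, with similar numbers in both groups. Plucked scales are convenient for imaging if your fish are old enough.
- If that is ambiguous, sort the survivors for qPCR. Metaphocytes express epithelial genes such as epcam and cldnh. Include macrophages and GFP-negative skin cells for comparison, since contaminating keratinocytes also carry epithelial transcripts.
- For functional support, bathe fish in fluorescent ovalbumin, which metaphocytes take up from the water.

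If they are metaphocytes and your aim is macrophage depletion, keep your protocol. Count mfap4-positive cells against PBS liposome controls and report the survivors separately, because total GFP counts will understate your depletion.

If many survivors are mfap4-positive, try a CSF1R inhibitor or mfap4-driven nitroreductase. Fish lacking both csf1ra and csf1rb are a genetic fallback, as they largely lack skin macrophages but retain metaphocytes. If you want both populations gone, mpeg1-driven nitroreductase with metronidazole should work without phagocytosis, but you couldn't then attribute a phenotype to macrophages alone.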